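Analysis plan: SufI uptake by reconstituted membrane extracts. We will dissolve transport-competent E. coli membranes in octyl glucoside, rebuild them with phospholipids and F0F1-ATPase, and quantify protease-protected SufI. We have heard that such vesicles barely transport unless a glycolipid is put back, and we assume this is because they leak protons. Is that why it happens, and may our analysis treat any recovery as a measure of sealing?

These vesicles are essentially inactive because they contain too little MPIase. Supplying it brings transport up to about the low level of inverted membrane vesicles. How it does so is unsettled. It may recruit precursor, or it may improve sealing or the proton gradient. Its hydrophilic glycan might be why extraction fails to deliver it.

We will therefore supplement from the outset. Proteoliposomes will be mixed 4:1 with liposomes supplying purified MPIase and diacylglycerol, each at 5% of final phospholipid. They will be frozen, thawed and sonicated three times, then extruded through 0.4 µm pores. A matched portion will receive diacylglycerol alone, which does not restore activity.

Percent transport will be 100 × (protected precursor + protected mature SufI) / input. Precursor must be included because SufI keeps its signal peptide after entering extract-derived vesicles. Twin-lysine, protonophore, no-TatABC and detergent-digestion controls will define background.

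We will report the gain over the diacylglycerol control as MPIase-dependent transport, and will not use it as a measure of sealing.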